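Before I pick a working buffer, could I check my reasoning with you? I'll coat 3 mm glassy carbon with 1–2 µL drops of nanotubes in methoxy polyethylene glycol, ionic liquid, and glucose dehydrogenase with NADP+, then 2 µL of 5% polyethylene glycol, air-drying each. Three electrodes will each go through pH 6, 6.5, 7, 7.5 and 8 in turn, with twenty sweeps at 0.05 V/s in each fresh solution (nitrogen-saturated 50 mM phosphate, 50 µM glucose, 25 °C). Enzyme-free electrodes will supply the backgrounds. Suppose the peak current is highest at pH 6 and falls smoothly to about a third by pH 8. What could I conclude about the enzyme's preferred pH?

I don't think you could conclude anything about the preferred pH yet, because a film that is washing away would give you the same curve.

What is holding the enzyme on? Your top coat is polyethylene glycol, which dissolves in water, and nothing is cross-linked. Some protein will stick to the nanotubes, but NADP+ is small and soluble, and the buffers contain none to replace it. Each solution change discards whatever has escaped. Since every electrode runs from pH 6 upwards, it has had eighty sweeps and four transfers by the time it starts pH 8. Three electrodes would just repeat that bias, and enzyme-free backgrounds wouldn't reveal it. The decline could even hide a preference for alkaline conditions, which is common among these dehydrogenases.

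I'd return to pH 6 at the end and see whether the original current comes back. I expect it won't. Then I'd secure the enzyme with Nafion or cross-linking, put a fixed concentration of NADP+ in every buffer, and randomise the order or use fresh electrodes for each pH before choosing.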